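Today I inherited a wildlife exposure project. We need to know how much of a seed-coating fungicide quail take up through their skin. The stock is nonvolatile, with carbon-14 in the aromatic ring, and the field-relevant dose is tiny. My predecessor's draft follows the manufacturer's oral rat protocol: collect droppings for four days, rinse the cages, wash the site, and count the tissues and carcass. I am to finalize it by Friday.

The draft collects nothing that the birds breathe out. Any label they oxidize to CO₂ has crossed the skin, so losing it would make exposure look too low. Rats can exhale almost none of a ring label while dermally dosed mice exhale a sizeable share, so I can hardly trust rats to predict birds. Oral quail data would not cap the loss either. The evidence is limited and says nothing about its size in quail, so I must measure it.

I will put each bird in a sealed, ventilated glass chamber and shield the site from preening. The outflow will bubble through paired isopropanol traps and then paired 1 N sodium hydroxide traps, kept on ice. I will swap and individually count them at 4, 8, 12 and 24 hours, then daily, shortening the interval if label breaks through.

Uptake will be droppings, rinse, gut contents, tissues, carcass, CO₂ and exhaled volatiles combined, with washed site skin reported apart. The traps stay unless a matching four-day pilot, including the lowest dose, finds negligible exhalation.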